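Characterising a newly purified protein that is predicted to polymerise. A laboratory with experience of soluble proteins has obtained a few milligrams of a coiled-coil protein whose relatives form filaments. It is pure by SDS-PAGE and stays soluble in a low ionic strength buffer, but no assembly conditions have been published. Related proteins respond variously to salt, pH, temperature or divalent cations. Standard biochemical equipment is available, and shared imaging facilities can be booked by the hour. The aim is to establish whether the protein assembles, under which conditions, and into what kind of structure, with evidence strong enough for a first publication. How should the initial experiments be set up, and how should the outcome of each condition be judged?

Screen by pelleting, then identify structures by microscopy, because aggregates pellet too.

1. Clarify the stock and prepare 50 µL reactions at 0.2 mg/mL, crossing pH 6, 7 and 8 with 50, 150 and 300 mM NaCl. Test 5 mM magnesium and calcium separately, and include storage buffer alone.
2. Incubate at 25 and 37°C for one hour, extending negatives overnight.
3. Reserve 5 µL, spin the rest at 100,000 g for 30 minutes, and compare supernatant and pellet by SDS-PAGE.
4. Image unspun samples of hits and the control by negative-stain EM. Filaments of consistent width indicate assembly, while amorphous clumps suggest precipitation. If protein pellets but grids show only sparse, irregular material, large bundles may have washed off. Assemble directly on a slide and look for fibres by differential interference contrast, without washing, against a protein-free control.
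5. For publication, measure widths, concentration dependence and reversibility, with three repeats spanning two purifications.

If nothing assembles, try 1 mg/mL and remove any tag. If everything precipitates, change buffer gradually by dialysis.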